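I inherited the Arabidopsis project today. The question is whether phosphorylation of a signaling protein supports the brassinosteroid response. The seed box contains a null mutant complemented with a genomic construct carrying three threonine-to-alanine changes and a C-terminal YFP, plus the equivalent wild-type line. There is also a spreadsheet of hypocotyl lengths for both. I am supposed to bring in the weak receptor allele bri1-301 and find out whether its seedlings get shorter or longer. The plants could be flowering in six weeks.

It is tempting to sow tonight, but what would shorter seedlings mean? They would mean that a protein with three alanines and YFP worsens bri1-301. The same protein without YFP might relieve it. I cannot lean on the wild-type fusion, because if YFP causes trouble only on the altered protein, that line will look perfectly innocent. My first job is therefore an allele containing only the substitutions.

I can amplify the mutated region from the existing line and leave YFP behind. Scarless replacement at the native locus would be best. If that proves impractical in plants, I will put an untagged genomic copy, with its own promoter and terminator, into the null, and make an untagged wild-type counterpart. That route needs several single-insertion lines with comparable expression. Either way, I must sequence the whole gene to confirm all three changes and the natural stop, then see whether the defect described for the original line persists.

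Next come the crosses to bri1-301, with every locus followed by PCR or sequencing. I will keep sibling plants carrying each mutation alone and verify that bri1-301 still shows its usual phenotype. I will measure independent doubles on the same plates as those siblings, under conditions where the receptor defect is mild and where it is strong, so that both worsening and rescue are visible. A known enhancer can serve as a positive control. Length is an indirect readout, so I will also check signaling through BES1 phosphorylation. Even rescue would not prove that the phosphates inhibit signaling, since alanines may do other things.

Is this worth several months? The only reversal I know of involves one yeast allele, with partly unpublished support. Still, the direction of the effect is my entire conclusion. I will cross both YFP lines too, so that all four versions can show whether the tag matters.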